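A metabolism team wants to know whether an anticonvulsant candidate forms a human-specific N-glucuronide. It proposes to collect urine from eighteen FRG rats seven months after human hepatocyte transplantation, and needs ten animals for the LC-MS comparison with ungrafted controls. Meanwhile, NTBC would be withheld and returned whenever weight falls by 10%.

Will ten rats be available?

Probably not. Expect only about six alive at five months.

Why might weighing fail to protect them?

Their livers fail rapidly, and weight seems to reflect injury badly in moribund rats, an observation still awaiting measurement.

What should change?

Retrorsine combined with scheduled low-dose NTBC keeps most alive for five months, though the benefit of either alone is uncertain. Give retrorsine intraperitoneally at 30 mg/kg two weeks before transplantation. One week later, start rotating between 0.2 mg/L NTBC for seven days and 5 mg/L for four.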